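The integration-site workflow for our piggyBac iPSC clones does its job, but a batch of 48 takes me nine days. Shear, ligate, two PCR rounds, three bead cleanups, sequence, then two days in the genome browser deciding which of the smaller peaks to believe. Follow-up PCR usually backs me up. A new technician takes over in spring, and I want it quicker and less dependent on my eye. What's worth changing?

I'd switch to tagmentation and replace the browser sessions with scripted calling rules. Do the script first, because it saves nearly two days and you can test it on existing data.

Have it require the piggyBac end followed by TTAA, trim the transposon, and align to the human genome plus your donor plasmid so that leftover plasmid and backbone integrations are labelled. Rank sites by independent fragments, counted as distinct shear or tagmentation positions, since raw read counts exaggerate PCR jackpots. Junctions can amplify very unequally, even at the two ends of one insertion, but each tends to behave consistently, so run duplicate libraries from separate DNA preps. As a starting rule, accept a uniquely mapped TTAA with at least five fragments in each duplicate, summing both ends and treating the second end as optional support. Flag unreplicated sites for PCR, and treat a weak site that is strong in another clone as probable cross-contamination, unless they could be siblings. Tune the thresholds against your past PCR results, including the negatives, so that your judgement gets written down. End bias depends on the protocol, so check how often your confirmed sites are one-ended.

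At the bench, tagment 50 to 100 ng of DNA with Tn5 carrying a single adapter, then run nested PCR between that adapter and each transposon end separately, adding unique dual indexes in the second round. This replaces shearing, end repair and ligation. Dilute the first PCR instead of cleaning it, then pool and do one bead cleanup. Place the inner primer so that reads cross the last transposon bases, which exposes mispriming, and add PhiX because those bases have low diversity. About 100,000 read pairs per end per clone is ample. Expect four or five days overall if sequencing is prompt.

Include parental DNA and a known clone in each batch. Copy number by ddPCR is the best independent check on clones you'll keep: extra copies suggest missed sites, while fractional values suggest a mixed clone needing subcloning. A reproducible weak peak may be subclonal or just a poorly amplifying junction, so check it by junction-specific ddPCR before subcloning.

Before spring, have the technician run 12 to 24 previously solved clones blind from your written protocol. If tagmentation loses confirmed sites, keep ligation with enzymatic fragmentation and the same script.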